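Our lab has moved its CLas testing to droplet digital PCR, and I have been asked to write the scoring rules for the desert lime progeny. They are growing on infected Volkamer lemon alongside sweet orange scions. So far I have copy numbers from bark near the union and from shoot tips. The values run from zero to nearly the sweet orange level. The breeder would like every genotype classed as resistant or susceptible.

The usual approach would be to draw a line through the stem copy numbers and reject everything above it. That could throw away resistant material. An infected stock probably exports bacteria into the scion, and droplets count imported or dead cells just as qPCR does. A tip can occasionally match sweet orange while the leaves stay negative and the wood passes nothing on. Raising the threshold or sampling higher won't rescue the rule.

My calls must therefore come from leaves, transmission and regrowth, with sweet orange included throughout.

1. I'll establish that each stock is infected, accepting modest signals. Ct cutoffs don't carry over, so I'll set detection limits using healthy tissue and diluted positives.
2. I'll measure midribs and young flush apart from stems, repeatedly, aiming for two years. Stem positives stay pending meanwhile.
3. I'll graft two 3–5 cm lengths of apical budwood onto healthy sweet orange, assaying part of each. Bark patches fail too often to substitute. Recipients need tip-pruning at month three and leaf assays at months 12 and 24.
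4. If space allows, I'll root cuttings and assay their leaves ten months later. I'll take them early, since a declining stock can kill even a resistant scion.
5. At the end, I'll head each scion back to 5 cm above the union and assay new leaves at day 30. The flush draws bacteria upward, making this a demanding test.

A genotype fails for reproducible leaf infection or transmission comparable to sweet orange. It passes when leaves, regrowth and recipients stay negative while controls turn positive. Negative tips add confidence, whereas positive tips mean "apparently resistant, with bacterial DNA in stems" and continued monitoring. Failed grafts and cuttings are missing data.

I'll tell the breeder that this approach rests on few genotypes and one rootstock. Low-level infection remains possible, and field resistance needs its own test.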